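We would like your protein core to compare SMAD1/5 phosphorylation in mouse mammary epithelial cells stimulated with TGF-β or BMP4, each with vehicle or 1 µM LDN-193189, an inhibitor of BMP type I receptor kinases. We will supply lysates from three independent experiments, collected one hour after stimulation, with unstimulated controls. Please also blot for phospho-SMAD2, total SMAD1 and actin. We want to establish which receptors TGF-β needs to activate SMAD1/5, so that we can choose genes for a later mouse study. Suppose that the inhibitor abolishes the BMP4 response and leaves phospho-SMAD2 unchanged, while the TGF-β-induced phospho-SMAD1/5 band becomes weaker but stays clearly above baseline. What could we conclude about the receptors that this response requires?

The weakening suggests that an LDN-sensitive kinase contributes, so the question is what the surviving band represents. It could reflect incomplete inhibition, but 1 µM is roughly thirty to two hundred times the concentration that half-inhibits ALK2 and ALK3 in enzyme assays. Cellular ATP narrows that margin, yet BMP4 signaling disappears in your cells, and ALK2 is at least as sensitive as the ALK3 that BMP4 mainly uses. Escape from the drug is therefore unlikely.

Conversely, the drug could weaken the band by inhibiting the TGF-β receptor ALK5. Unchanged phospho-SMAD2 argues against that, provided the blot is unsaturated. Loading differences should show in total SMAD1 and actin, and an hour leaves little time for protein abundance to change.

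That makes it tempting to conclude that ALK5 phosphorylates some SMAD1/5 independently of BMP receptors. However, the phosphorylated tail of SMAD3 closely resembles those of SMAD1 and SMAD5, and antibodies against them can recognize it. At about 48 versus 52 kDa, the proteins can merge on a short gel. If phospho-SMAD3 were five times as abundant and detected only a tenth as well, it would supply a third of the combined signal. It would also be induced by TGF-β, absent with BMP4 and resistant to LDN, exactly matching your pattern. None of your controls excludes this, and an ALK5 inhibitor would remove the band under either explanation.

Settling the band's identity would still leave a gap, because you are asking which receptors are required, and the drug tests only their catalytic activity. What can a receptor do with its ATP site blocked? It can still join a complex and potentially recruit a substrate. With TGF-β present, ALK5 remains active and might phosphorylate SMAD1/5 brought to it by a silenced BMP receptor. I cannot tell whether that happens, but it predicts the same blot as a truly independent route. The two explanations diverge when the receptor protein is removed, since only an independent route would survive. Removal is also what your mouse study would do.

The result would make a contribution from BMP type I receptor kinases likely, while leaving open that the whole response needs those proteins. I am confident that it cannot justify dropping their genes. Delete Acvr1 and Bmpr1a, singly and together, alongside Tgfbr1 in the cultured cells, and choose from those results. If a band persists, check it by SMAD3 knockdown before calling it a bypass.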